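Anything fastened to a molecule can change what that molecule touches, even while routine checks look normal.

Light-activated probes identify a drug's RNA targets by bonding to them. Building a capture tag into the probe can bring down enough unrelated RNA to bury the true target. The tag or its linker probably clings weakly to RNA.

In fission yeast, fluorescent tags on the motors that organise the spindle can disturb the first meiotic division, although growth and spore counts look healthy. In both cases, the tag changes the behaviour that it was meant to reveal.

**Exercise**

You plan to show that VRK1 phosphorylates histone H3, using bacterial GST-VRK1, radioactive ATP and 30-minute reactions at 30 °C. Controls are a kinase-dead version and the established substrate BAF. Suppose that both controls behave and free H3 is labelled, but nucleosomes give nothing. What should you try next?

**Solution**

All the evidence would come from one modified enzyme, whose added bulk could create contacts as well as block them. BAF, like the spore count, reports on a function that may be untouched. Free H3 could be the counterpart of the stray RNA, in which case optimising nucleosome reactions would mean chasing an overstated activity.

GST-VRK1 preparations can indeed radiolabel H3 when cleaved VRK1 does not, with the established substrate unaffected. The reason is unresolved. A kinase-dead mutant misses this because it loses genuine and tag-enabled activity together.

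Return to free H3 first. Cleave GST from half of one preparation, remove the tag and protease, and mock-treat the rest. Confirm cleavage on a stained gel. Assay both halves on H3 and BAF at equal molarity, within the linear range, and compare the H3/BAF signal ratios. Similar ratios justify further work on nucleosomes. If only H3 labelling vanishes, report it as dependent on the tagged preparation.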